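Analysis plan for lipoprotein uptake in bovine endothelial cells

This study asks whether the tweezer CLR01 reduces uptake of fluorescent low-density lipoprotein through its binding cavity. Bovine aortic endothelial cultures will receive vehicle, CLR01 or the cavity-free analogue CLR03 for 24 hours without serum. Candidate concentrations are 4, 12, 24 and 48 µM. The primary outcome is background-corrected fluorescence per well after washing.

A concentration will enter the matched analysis only if both compounds preserve at least 90% of vehicle MTT signal and nuclear count under identical culture conditions. Higher tolerated CLR01 concentrations will be tested against vehicle, with cavity dependence reported as unexamined. Automatic pairing could mask inhibition, because a toxic control also lowers fluorescence. CLR03 can impair serum-deprived human fibroblasts beyond 16.7 µM in this period, whereas 50 µM CLR01 appears harmless to them. That threshold is provisional, so our own endothelial titration will determine each compound's limit.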